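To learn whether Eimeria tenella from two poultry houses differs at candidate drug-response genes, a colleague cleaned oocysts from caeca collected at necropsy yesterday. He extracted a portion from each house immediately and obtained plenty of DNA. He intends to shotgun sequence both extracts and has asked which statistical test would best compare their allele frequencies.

No test will help if the genes have no reads, and fresh extracts can be almost entirely foreign DNA. He should agitate the remaining oocysts in 2% potassium dichromate at about 21°C for five weeks, then wash and extract. Nuclear depth can rise several dozen times, probably through contaminant decay, with no meaningful loss to organellar reads. Stopping at sporulation misses most of this. Because the best duration is uncertain, he should follow parasite nuclear copies per nanogram by weekly qPCR and sequence once they plateau. Allele frequencies can then be compared.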